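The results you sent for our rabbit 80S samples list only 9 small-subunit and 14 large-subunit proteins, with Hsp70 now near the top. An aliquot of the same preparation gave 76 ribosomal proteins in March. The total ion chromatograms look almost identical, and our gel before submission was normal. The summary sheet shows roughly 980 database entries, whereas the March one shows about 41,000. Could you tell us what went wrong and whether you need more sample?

It looks as though we searched your data against the wrong database, and we should not need more sample. I'm sorry this wasn't caught before the report went out.

Roughly 980 entries matches the reviewed (Swiss-Prot) rabbit set, whereas 41,000 fits the full rabbit proteome, including unreviewed entries. The reviewed set covers only a small fraction of rabbit proteins, and a search cannot identify proteins missing from its database. Hsp70 probably rose in rank because most of the proteins above it disappeared from the list. Your normal gel and the matching chromatograms both support a sound preparation and run.

We will take the following steps:

1. We will confirm the database in both search logs and check whether the missing ribosomal proteins are absent from the smaller file, which is the quickest test.

2. We will search the existing raw files again using the exact March database, contaminant list and settings. I expect this to restore a count close to 76, although a few small, basic ribosomal proteins often come and go between runs.

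3. We will send you a corrected report alongside the March results, showing peptide counts, the proportion of spectra identified and Hsp70 intensity relative to total ribosomal protein. That ratio will tell you much more reliably than rank whether Hsp70 has changed.

If the count stays low, we will process the March raw file through the same workflow. A poor result there would point to our search settings, while a good one would lead us to examine the new run's mass calibration, fragment spectra and digestion efficiency. Only if that revealed a problem would we repeat the run, using any remaining digest before asking you for another aliquot.

In the meantime, please set the current list aside, including the apparent Hsp70 enrichment, and keep any remaining material at −80°C. There is no reason to change your purification. For future submissions, quoting the March database on the request form will help us keep your results comparable.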